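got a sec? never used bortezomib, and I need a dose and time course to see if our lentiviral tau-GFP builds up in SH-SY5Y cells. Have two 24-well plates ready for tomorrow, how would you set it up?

I'd run DMSO plus 2.5, 5, 10, 25 and 100 nM bortezomib for 4, 8, 16 and 24 hours, in duplicate, which fills both plates. Start at about 70% confluence and stagger dosing so everything is harvested together. Dilute a 10 mM DMSO stock freshly, keeping DMSO at 0.1% throughout.

Image the GFP live, then lyse directly in SDS sample buffer to include insoluble tau. Blot for tau, ubiquitin conjugates to confirm inhibition, and cleaved PARP, since the higher doses may kill cells by 24 hours.

Tau turns over slowly, so expect a modest rise at best, probably at 10 to 25 nM after 16 to 24 hours. Proteasome inhibitors can also boost CMV-driven expression, while long, high-dose treatment may lower the transcript and mask a buildup. Check transgene mRNA in a repeat of the key conditions before reading a stronger or weaker band as evidence about degradation.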